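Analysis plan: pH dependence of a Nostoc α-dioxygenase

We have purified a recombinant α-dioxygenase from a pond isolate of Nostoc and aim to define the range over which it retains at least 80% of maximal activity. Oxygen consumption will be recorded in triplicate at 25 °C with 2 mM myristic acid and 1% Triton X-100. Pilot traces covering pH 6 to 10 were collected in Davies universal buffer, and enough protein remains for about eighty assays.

Davies buffer contains phosphate, so every pilot reaction included a potential α-dioxygenase inhibitor. Such mixtures can lower rates roughly tenfold and make a broad optimum look sharp. Rescaling cannot repair suppression that varies with pH.

The primary analysis will therefore use new initial rates in 0.1 M sodium acetate at pH 6, Tris–HCl at pH 7–9 and glycine–NaOH at pH 9–10, each titrated at 25 °C. PIPES, HEPES and MOPS will be excluded because they may also inhibit. We will check pH before and after reactions, since acetate at 6 and Tris at 7 buffer weakly.

Each buffer will form its own plotted series. Any gap between Tris and glycine at pH 9 will be reported as a buffer effect, without averaging. The 80% range will be read from these series, and a narrow peak will require confirmation in a second buffer.

Sensitivity is known for only a few homologues, so we will also rerun Davies buffer alongside them. The pilot data will be retained only if absolute rates agree at matched pH throughout.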